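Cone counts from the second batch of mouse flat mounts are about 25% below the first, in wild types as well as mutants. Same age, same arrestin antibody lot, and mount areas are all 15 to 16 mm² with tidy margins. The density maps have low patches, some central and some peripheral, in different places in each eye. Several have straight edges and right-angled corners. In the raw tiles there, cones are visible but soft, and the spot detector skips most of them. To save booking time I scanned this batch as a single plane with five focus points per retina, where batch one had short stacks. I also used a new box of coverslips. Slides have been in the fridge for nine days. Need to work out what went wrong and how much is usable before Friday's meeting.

The single-plane scan almost certainly missed focus in places. Five points can't follow an uneven mount, and right-angled patches of soft cones are out-of-focus tiles. The slides are probably all recoverable, since nine days in the fridge is usually fine.

1. Today, overlay the tile grid on the density maps, then take a short stack in one bad patch and one good one. If the bad patch's count recovers, that confirms it.
2. If cones stay soft at every depth, check that the new coverslips match the objective (usually No. 1.5) and that two aren't stuck together. Remount if needed.
3. Rescan with batch one's stack settings, adding depth where mounts are uneven, and use the same projection and detector settings. Keep the slides dark and sealed meanwhile.
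4. If booking time is short, rescan only the affected tiles, or take stacks at matched positions in each quadrant and compare them with the same positions in batch one.
5. If you can't rescan, exclude soft tiles by sharpness, blind to genotype, and report regional densities as provisional. Check that the remaining wild-type tiles match batch one. Avoid loosening the detector or applying a 25% correction, because the error is patchy.

For Friday, batch one stands, but hold back batch two's whole-retina totals until they are rescanned.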